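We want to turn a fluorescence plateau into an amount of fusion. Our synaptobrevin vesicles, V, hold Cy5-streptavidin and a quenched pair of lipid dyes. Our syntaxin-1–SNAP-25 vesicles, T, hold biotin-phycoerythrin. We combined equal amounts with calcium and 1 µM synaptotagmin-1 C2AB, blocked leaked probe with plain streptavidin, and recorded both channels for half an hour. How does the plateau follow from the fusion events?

First repeat the reaction with all probes exchanged between V and T, matching size, lipid concentration and protein incorporation.

To see why, suppose one V fuses with n equally sized and loaded T vesicles. The product's streptavidin:phycoerythrin ratio is 1:n, but n:1 after exchange. These ratios give different FRET, so identical fusion yields different plateaus. Likewise, dye extraction by T SNAREs would inflate dequenching when V is labeled. Both mechanisms are unproven, so no general correction follows.

Report both orientations. If they differ beyond preparation variability, neither plateau nor their mean measures fusion extent.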